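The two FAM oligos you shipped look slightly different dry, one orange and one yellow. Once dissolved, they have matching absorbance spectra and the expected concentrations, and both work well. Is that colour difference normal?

Yes, that is normal. Dry FAM oligos range from yellow to orange, depending on how compact the pellet is and on the residual salt, moisture and pH as it dried. A dense pellet tends to look orange, while a thin film looks yellow.

Those differences disappear in the same buffer, and your matching spectra, expected concentrations and good results show that both oligos are fine. Carry on using them, and store them in aliquots at −20 °C, protected from light.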